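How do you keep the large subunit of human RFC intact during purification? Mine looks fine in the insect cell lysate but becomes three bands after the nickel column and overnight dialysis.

Keep it cold, keep protease inhibitors in every buffer, and drop the overnight dialysis. This is most likely proteolysis of RFC1 (p140), whose long, flexible N-terminal region is easily clipped by proteases that carry through the nickel step.

I'd lyse in 25 mM HEPES pH 7.5, 350 mM NaCl, 10% glycerol, 0.01% NP-40 and 0.5 mM TCEP, with an EDTA-free inhibitor cocktail, fresh 1 mM PMSF and 10 µM E-64. The E-64 matters because baculovirus encodes a cysteine protease that PMSF controls poorly. Bind for no more than an hour, wash thoroughly with 20 to 30 mM imidazole, and add 1 mM EDTA to the eluted fractions. Dilute to about 150 mM NaCl just before loading onto heparin, then elute with a gradient to 1 M. Freeze small aliquots that day, and avoid lingering in low salt, where RFC tends to aggregate.

To locate the damage, blot lysate, fresh eluate and dialysed material side by side for RFC1, heating each in SDS buffer as soon as you collect it. Bands that appear only after dialysis should be cured by the faster prep. If they are already in the eluate, shorten the binding step and harvest earlier, around 48 hours, while viability is high. Bands that don't react may be nickel-binding contaminants, which heparin should help remove, or fragments that have lost the epitope. Mass spectrometry will settle that. The four small subunits run at about 36 to 40 kDa, so bands there are expected.

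If clipping persists, put a FLAG or Strep tag on the RFC1 N terminus and use it as a second affinity step to select intact complexes. If you only need PCNA loading, the easier fallback is to delete roughly the first 550 residues. That widely used version loads PCNA well and is easier to purify. For the same reason, your clipped prep may still be active, so test it before throwing it away.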